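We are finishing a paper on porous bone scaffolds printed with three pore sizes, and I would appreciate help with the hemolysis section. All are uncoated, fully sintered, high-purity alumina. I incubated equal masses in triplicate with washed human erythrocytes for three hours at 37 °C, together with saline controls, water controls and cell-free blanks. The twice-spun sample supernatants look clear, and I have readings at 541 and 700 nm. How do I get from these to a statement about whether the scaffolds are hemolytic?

A hemolysis reading captures only the damage done before the incubation ended. That matters for ceramics that dissolve or exchange ions, such as calcium magnesium silicates, because they keep altering the buffer. They can look alike early and differ greatly a day later, so they need both 1-hour and 24-hour tubes with controls for each.

Your scaffolds are sintered alumina, which is essentially inert in saline, and they carry no coating that could degrade. There is no continuing reaction to wait for. The standard short assay suits them, and you can analyze the data you have.

1. For every tube, subtract the 700 nm value from the 541 nm value to allow for residual cloudiness.
2. Subtract the appropriate cell-free blank, treated in the same way, and call the result A.
3. Inspect the controls from that run. The saline tubes should contain very little free hemoglobin, and the water tubes should be fully lysed and within your instrument's linear range. Repeat the assay with fresher cells if the saline tubes show appreciable lysis.
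4. Convert each replicate to a percentage with 100 × (A_scaffold − A_saline)/(A_water − A_saline).
5. Give the mean and standard deviation for each pore size. Values slightly below zero can arise from ordinary measurement noise.
6. Apply the conventional categories, in which less than 2% is non-hemolytic and more than 5% is hemolytic. Report anything between them as intermediate.

In the methods, state the scaffold mass, liquid volume, cell concentration, number of donors and incubation conditions. If all three groups fall below 2%, write, "All three scaffolds were non-hemolytic in a three-hour direct-contact assay." Keep that claim to red cell lysis, since the test does not address clotting or other responses of blood. You can then finish the section without an overnight experiment.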